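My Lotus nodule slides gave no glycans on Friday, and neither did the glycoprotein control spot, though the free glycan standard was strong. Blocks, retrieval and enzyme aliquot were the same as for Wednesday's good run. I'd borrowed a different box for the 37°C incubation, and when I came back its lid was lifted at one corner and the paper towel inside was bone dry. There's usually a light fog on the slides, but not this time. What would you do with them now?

I'd digest them again, as they're probably recoverable. The box dried out, and PNGase needs moisture to work. The blank glycoprotein spot and strong free standard fit a failed digestion with normal detection, so the glycans should still be attached to the tissue.

1. Remove the matrix with two washes of about a minute in 100% ethanol, then rehydrate through 95% and 70% ethanol to water. Check that the sections are still attached.
2. Skip retrieval, which is already done and risks lifting them. If you use PNGase H+, which needs low pH, dip the slides in cool citraconic buffer near pH 3 and don't rinse. Not every prep needs this, so check it on your first slide. Dry the slides and add a fresh glycoprotein spot and free standard.
3. Spray enzyme as you did on Wednesday.
4. Incubate for your usual time in your own box, with well-soaked towels, prewarmed at 37°C for 30 minutes. Tape or weight the lid and look for the light fog after about 15 minutes, without opening it.
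5. Apply matrix and check the control spot and a small patch of nodule before committing to a full run.

Try one slide first and keep the rest dry and cold. If the control fails despite good humidity, change the enzyme aliquot and check sprayer delivery. If only the tissue fails, cut fresh sections.

Areas already lasered may be weaker, so use rescued slides for localisation and fresh ones for intensity comparisons with Wednesday's run.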